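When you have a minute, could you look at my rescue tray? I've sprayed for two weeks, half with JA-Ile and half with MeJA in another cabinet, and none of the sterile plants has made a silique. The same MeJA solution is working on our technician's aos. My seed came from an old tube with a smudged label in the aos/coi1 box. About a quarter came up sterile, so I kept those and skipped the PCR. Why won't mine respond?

Your plants are most likely coi1. The aos mutant can't make jasmonate but responds when you supply it, whereas coi1 lacks the working receptor, so neither MeJA nor JA-Ile rescues it. Both give a quarter sterile plants from a heterozygous parent, so the ratio can't distinguish them, and your technician's plants show that the MeJA is good.

I'd run the PCR now on three or four sterile plants, testing both loci alongside wild type and a known aos. Check which coi1 allele the lab keeps, because coi1-1 is a point mutation and the usual assay needs a digest or sequencing. If primers are a holdup, sow about 50 seeds from the tube on plates with 25 to 50 µM MeJA. After seven to ten days, roughly a quarter will have long roots if it's coi1, while every seedling from an aos family will be stunted.

If they do prove to be aos, look at application next. Only buds within a short window before opening respond, and spray runs off without a wetting agent. Ask your technician to treat a few of yours alongside theirs, dipping the bud clusters daily in MeJA. New siliques should start elongating within about a week, although flowers that were already open won't recover. If neither mutation turns up, the tube holds some other sterile line and I'd retire it.

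Meanwhile, get verified aos seed from your technician and sow it today, as you'll probably need it. Seed from rescued homozygotes is ideal because every plant will be mutant. If they can spare a few flowering plants, you could restart the comparison this week, once the earlier treatment has worn off and new flowers are sterile again. Save your JA-Ile until then, and try it on a few plants first. Sprayed JA-Ile can leave even true aos sterile, probably because it enters closed buds poorly, so use MeJA to judge whether plants can respond.

Don't bin the tray, though. Confirmed coi1 plants make a useful negative control for showing that rescue needs the receptor, and you can keep the line by pollinating them with wild type.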